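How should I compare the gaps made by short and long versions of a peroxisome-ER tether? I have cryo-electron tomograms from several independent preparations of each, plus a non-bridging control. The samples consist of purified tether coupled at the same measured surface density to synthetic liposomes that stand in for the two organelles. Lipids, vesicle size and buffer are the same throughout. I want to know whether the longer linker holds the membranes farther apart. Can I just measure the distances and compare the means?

Yes, that comparison answers your question.

It would take more work if you were inferring an effect of spacing from calcium uptake in cells. There, swapping a linker can change how much tether arrives at peroxisomes and whether they gather near the nucleus, even at equal expression. Native ACBD5 contacts can also conceal a difference, so you would compare the constructs with ACBD5 present and depleted.

Your membranes are synthetic and carry a known density of purified protein. There is no cellular targeting step, no nucleus to gather around and no native tether to remove. You can go straight to the measurement.

1. Code the tomograms so that the person measuring them cannot identify the construct.
2. Set one rule for selecting contacts, generous enough to include the widest gap the long tether could plausibly span.
3. Use contacts where both bilayers are clearly resolved. Measure between their facing surfaces, perpendicular to the membranes, at regular intervals.
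4. Average within each contact and then within each preparation. The preparation is your replicate, since contacts on one grid share their handling.
5. Inspect the non-bridging samples to see what chance encounters between vesicles look like, and check that your tethered samples contain contacts well above that background.
6. Calculate the mean long-tether gap minus the mean short-tether gap, with a 95% confidence interval. Use a paired t interval if the constructs were prepared side by side from each liposome batch, and a Welch interval otherwise.
7. Plot the distributions too, because a flexible linker may allow a range of separations.

An interval lying wholly above zero supports a wider gap with the long linker in these liposomes. Report the measured distances even if they fall below the predicted spans, since linkers need not be fully extended.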